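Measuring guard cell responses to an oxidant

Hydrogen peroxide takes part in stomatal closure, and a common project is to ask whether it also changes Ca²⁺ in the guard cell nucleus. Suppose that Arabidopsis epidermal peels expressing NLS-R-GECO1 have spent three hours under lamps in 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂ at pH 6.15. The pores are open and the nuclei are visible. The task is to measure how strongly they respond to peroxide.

Before recording, perfuse the peels with the same solution made without CaCl₂. Opening buffer looks like a suitable resting medium, but its 20 µM calcium can drive repeated nuclear fluctuations despite the high potassium. These add false peaks and raise baseline fluorescence, which makes real responses look smaller after normalization. Leaving out the salt is sufficient, and no chelator is required.

Image every ten seconds for five minutes, then apply peroxide in this same solution for 45 minutes. Bringing calcium back at that moment would introduce a second stimulus. If the response needs external calcium, compare peroxide plus calcium against calcium restoration alone. End with five minutes of 100 mM CaCl₂ to verify the sensor. Express each trace as (F − F₀)/F₀, where F₀ is the baseline mean, and report peak counts and area under the curve.

This practice rests on limited evidence from one nuclear sensor. First record full-length, vehicle-only traces with and without calcium, and confirm that wild-type cells remain responsive. Keep calcium withdrawal brief, and repeat these checks for any new sensor or species.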